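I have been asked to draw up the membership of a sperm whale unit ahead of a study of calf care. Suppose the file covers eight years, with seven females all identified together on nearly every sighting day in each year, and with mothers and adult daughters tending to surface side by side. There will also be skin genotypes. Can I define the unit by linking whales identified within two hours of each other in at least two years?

I would worry if some of these females were often seen without the rest. The rule takes no account of time apart, so it could then cover up two subsets or a gradual merger. Here, though, all seven turn up together on almost every sighting day, in every year, which leaves no gap for it to conceal. Relatives surfacing next to each other tells me about preferred companions inside a cohesive unit and gives me no reason to divide it. I will apply the usual rule and list the seven as one unit.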